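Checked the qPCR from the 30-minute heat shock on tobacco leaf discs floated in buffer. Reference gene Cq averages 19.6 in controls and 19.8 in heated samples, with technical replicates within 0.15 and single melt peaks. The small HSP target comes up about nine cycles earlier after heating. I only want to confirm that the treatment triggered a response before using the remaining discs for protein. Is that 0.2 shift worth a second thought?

No, that shift is fine. A difference of 0.2 cycles is about 15%, well within ordinary variation in RNA input and reverse transcription. Nine cycles is roughly a 500-fold induction, assuming good efficiency, and normalising to the reference barely changes that. The heat shock clearly worked, so go ahead with the protein work.

If the remaining discs are still live and you want to detect small HSPs, give them two to three hours at room temperature before freezing, since protein lags behind transcript. If they were frozen at 30 minutes, a faint band wouldn't mean the treatment failed.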